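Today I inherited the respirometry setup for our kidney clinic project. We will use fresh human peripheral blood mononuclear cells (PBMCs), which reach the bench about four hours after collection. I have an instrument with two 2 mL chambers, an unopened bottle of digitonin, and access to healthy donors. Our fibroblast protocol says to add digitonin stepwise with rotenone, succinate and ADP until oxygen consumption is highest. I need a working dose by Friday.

I cannot borrow that endpoint. PBMCs respond in two phases, and the top of the curve lies at a dose that depresses uncoupled capacity (E) below ADP-stimulated capacity (P). Healthy PBMCs should have nearly equal capacities, so my decision has to come from complete runs. The titration only tells me what to stay beneath.

Each chamber needs at least 10 million healthy donor cells, giving 5 million/mL. I will reproduce the clinic's four-hour delay and never exceed 24 hours, since stored cells become more sensitive.

I will try 2, 3, 4, 5 and 6 µg/million cells in separate runs. Digitonin goes in with pyruvate and malate. After about 15 minutes, I will add ADP, glutamate and succinate to read P, then titrate FCCP to read E. Rotenone and antimycin A give the residual rate, which comes off both.

The dose I want has E/P closest to 1 with both rates still high, probably between 3 and 6. If E is above P, ADP is probably not reaching every cell. If E is below P, I have probably added too much. If both have dropped relative to lower doses, I will reject that dose however good its ratio looks.

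Oligomycin can also lower E, so I will leave it out, or cap it at 50 nM if someone needs it. Small FCCP steps will help me rule out overshoot. The support for this approach comes from one laboratory, with oligomycin present and no established mechanism, so I will confirm my choice on another donor. I cannot assume a cytochrome c test would reveal an overdose.

During the project, I will flag E/P or P/E below 0.8 and report exclusions. Patients may have real phosphorylation limits, so unusual samples get retested at neighboring doses without forcing equality. A new lot or setting means recalibrating.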